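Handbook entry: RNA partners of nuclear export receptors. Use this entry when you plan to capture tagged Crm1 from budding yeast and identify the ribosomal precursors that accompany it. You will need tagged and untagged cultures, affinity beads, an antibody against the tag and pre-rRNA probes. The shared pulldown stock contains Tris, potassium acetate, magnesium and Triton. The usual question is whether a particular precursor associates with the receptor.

1. Blot for Crm1 and probe for 20S and 27S alongside your candidate. The shared stock works for ordinary assembly factors, yet can leave even these established Crm1 cargoes undetectable. An eluate lacking them rules out no precursor.

2. If only bait appears, make this your first try: 15 mM Na2HPO4, 10 mM NaH2PO4 (pH 7.2), 150 mM NaCl, 2 mM EDTA, 50 mM NaF, 0.1 mM sodium orthovanadate, protease inhibitors and 0.2% NP-40 Alternative. In it, Crm1 brings down 35S, 27S and 20S with no Ran supplement.

3. Include everything, since picking the ingredient that counts would be a gamble. One suspicion is that this mix keeps Ran-GTP around, and another is that the shared stock simply knocks Crm1 loose.

4. Divide tagged and untagged extracts between the buffers, bind for two hours at 4°C and wash four times. Compare at similar bait recovery, so that better capture cannot pass for better cargo retention.

5. Adopt phosphate if it lifts the missing cargoes above the untagged control, and only then score your candidate.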